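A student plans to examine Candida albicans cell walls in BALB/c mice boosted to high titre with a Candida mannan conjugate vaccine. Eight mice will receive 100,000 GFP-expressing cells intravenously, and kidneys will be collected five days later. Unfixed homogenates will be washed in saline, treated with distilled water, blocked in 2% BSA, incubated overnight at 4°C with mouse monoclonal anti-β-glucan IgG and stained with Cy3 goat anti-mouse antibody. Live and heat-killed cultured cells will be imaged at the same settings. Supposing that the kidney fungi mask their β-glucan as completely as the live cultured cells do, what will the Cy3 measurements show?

An anti-mouse secondary antibody binds mouse IgG on a cell regardless of where that IgG came from. These mice have abundant antibody against mannan, which forms the outer layer of the Candida wall, and five days in inflamed kidney gives it ample time to coat the fungi. Saline and distilled water will not strip most of this tightly bound antibody, and BSA will not hide it.

The kidney fungi will therefore show clear Cy3 wall staining even though their β-glucan is masked. Live cultured cells, which never met mouse serum, will be dim apart from spots such as bud scars, and heat-killed cells will be bright. The kidney signal could rival that of the heat-killed cells, depending on how heavily they are coated, and would be mistaken for unmasking in the host.

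Kidney samples stained with secondary alone would reveal the problem by being almost as bright as the fully stained ones. To measure exposure, the student should label the anti-β-glucan antibody directly and omit the secondary.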